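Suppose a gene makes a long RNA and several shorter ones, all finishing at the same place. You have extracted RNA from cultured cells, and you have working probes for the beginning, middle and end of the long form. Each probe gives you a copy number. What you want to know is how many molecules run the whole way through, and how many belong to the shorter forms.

A quick answer from random-primed cDNA would give you too few long molecules. We recognise a long molecule by finding all its regions in one PCR droplet, and hexamers copy those regions onto separate cDNAs, which drift apart.

So make one continuous copy. Reverse transcribe gently extracted RNA in a tube, using SuperScript IV and a single gene-specific primer just beyond the last amplicon. That can hold regions together over nearly 3 kb. Dilute until fewer than 20% of droplets contain any target. If a fraction f of all droplets shows every signal, complete molecules per droplet are about −ln(1 − f).

Would I always work this way? For two regions on purified synthetic RNA, I would try one-step reverse transcription inside the droplets, with Poisson correction for chance sharing. That can approach electrophoresis even around 9 kb, where hexamer or oligo(dT) cDNA can lose the connection.

Remember, though, that either route can make whole RNA look broken, and nobody knows why laboratories get different results. Run an RNA of known integrity before believing yours.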